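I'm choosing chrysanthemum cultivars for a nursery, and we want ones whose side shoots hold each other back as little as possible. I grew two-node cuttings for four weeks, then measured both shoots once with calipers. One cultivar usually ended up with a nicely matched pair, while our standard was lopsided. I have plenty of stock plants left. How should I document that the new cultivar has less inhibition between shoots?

Repeat with daily measurements before making that claim. Matched shoots can also arise when one dominates, stops, and lets the other catch up. This happens in some Arabidopsis lines, though its frequency in chrysanthemum is unknown.

Graph each cutting's upper shoot length against its lower shoot length, connecting consecutive days. Compare how often each cultivar follows the diagonal, stays beside an axis, or leaves an axis sharply toward the diagonal. Only the first pattern supports weak inhibition. The last shows shoots growing in succession, which your four-week measurement cannot distinguish from growing together.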